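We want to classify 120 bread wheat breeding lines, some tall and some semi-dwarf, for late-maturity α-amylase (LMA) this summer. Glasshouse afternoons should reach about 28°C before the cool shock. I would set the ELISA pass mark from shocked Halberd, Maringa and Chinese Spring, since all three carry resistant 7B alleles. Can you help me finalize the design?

Make those three qualify in each run before they set the mark. At one site with glasshouse temperatures like yours, it is established that summer shocks can make them express LMA, as well as raising levels and reshuffling lines relative to winter. A mark that rises with them could admit susceptible lines. Not every lab sees this, so test it on your own bench.

Sow about four pots of each, and likewise of Hartog, Janz and a susceptible semi-dwarf. Send half the tillers through the shock with your entries and hold the others back, then compare ELISAs.

- If the standards are high without shock, investigate sprouting, other stress and assay background first.
- If they stay low after shock, use them when the susceptible is high, and rerun when it is low.
- If they clearly rise, drop them and try shocked Hartog and Janz, which experience suggests normally stay low. Require both to be near their unshocked values, with the shocked susceptible high.

That substitute mark could fail resistant tall lines, so retest tall failures without a shock before discarding them.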